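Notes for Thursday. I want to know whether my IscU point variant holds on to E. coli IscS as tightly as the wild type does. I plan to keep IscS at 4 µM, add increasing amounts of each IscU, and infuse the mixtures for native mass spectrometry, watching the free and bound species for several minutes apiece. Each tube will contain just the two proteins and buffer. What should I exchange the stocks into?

I will exchange all three stocks into the same batch of ammonium acetate, as I normally would, so that both titrations share one pH and ionic strength.

These proteins do give me a reason to stop and think. Ammonium acetate inhibits IscS-driven iron-sulfur cluster assembly on IscU. If I were following assembly continuously from the needle, my spray buffer would have to support catalysis, and healthy proteins could look sluggish. That job would call for an optical comparison of acetate, ammonium formate and Tris/NaCl before I interpreted any kinetics.

My tubes, however, contain no cysteine and no iron. Nothing turns over, and all I am measuring is association. Whatever lies behind the inhibition, ammonium acetate remains the right buffer for IscS–IscU binding without turnover.

My effort belongs in the titration itself. I will recheck protein concentrations after exchange, let each mixture equilibrate, and use the same gentle source settings for variant and wild type. Then I will compare the bound fractions across the two series. Acetate it is.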